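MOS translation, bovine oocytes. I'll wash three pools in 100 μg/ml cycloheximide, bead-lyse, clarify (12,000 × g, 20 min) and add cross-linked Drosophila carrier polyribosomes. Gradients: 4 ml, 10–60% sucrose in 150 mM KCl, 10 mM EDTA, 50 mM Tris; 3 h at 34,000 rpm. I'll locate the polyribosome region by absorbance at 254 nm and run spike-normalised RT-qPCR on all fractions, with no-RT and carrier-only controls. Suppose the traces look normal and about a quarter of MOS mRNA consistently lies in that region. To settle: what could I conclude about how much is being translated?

Your RT-qPCR reports where MOS mRNA sediments, whatever it is bound to, while the absorbance trace reports bulk RNA, which here will be almost entirely Drosophila carrier. Reading position as translation therefore requires that the oocyte ribosomes stay on their messages during the spin, and that the carrier behaves as they do.

The gradient buffer undermines both assumptions. It contains 10 mM EDTA and no magnesium, which is essentially the standard treatment for splitting ribosomes into subunits and releasing mRNA. Cycloheximide stalls elongation but does not protect against magnesium removal. Native bovine polyribosomes should fall apart early in the three-hour run, whereas the cross-linked carrier will hold together. You would get a normal-looking trace even with no oocyte polyribosomes left.

Something else could readily put MOS in those fractions. Oocytes store maternal mRNAs in large ribonucleoprotein assemblies, and these, along with aggregates or fragments of membrane and cytoskeleton, can survive clarification and resist EDTA. Entirely untranslated MOS could thus give a reproducible heavy quarter. Your controls address DNA contamination, carrier cross-amplification and recovery, but none tests ribosome association.

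You could conclude only that about a quarter of the recovered MOS sediments rapidly in EDTA, most likely in non-polyribosomal complexes. That is neither an estimate nor a lower bound for translation, and any MOS that was being translated has probably moved to lighter fractions. Replace the EDTA with about 5 mM MgCl₂, and keep magnesium and cycloheximide in both the lysis buffer and the gradient. Run a matched EDTA-treated aliquot or, more specifically, a puromycin release sample without cycloheximide, and follow bovine-specific rRNA and a known translated message. The share of MOS that leaves the heavy fractions on release would estimate its polyribosome association.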